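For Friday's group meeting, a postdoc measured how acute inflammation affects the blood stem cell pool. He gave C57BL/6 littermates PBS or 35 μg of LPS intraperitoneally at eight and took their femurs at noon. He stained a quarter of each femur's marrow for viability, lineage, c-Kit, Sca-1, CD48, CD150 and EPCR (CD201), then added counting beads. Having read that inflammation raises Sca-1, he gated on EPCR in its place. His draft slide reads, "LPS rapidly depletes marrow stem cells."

The slide's conclusion does not follow from this gate. His concern about Sca-1 was reasonable, but LPS strongly reduces EPCR on stem cells by the time he harvested. If the share expressing it halved, he would see a 50% depletion with every cell still in the femur. Conventionally gated numbers are expected to stay about the same at four hours.

He can reuse his files. In both groups, he should take live single cells through Lin⁻, c-Kit⁺ Sca-1⁺ and CD48⁻ CD150⁺ gates and stop there. Dividing those events by bead events, multiplying by beads added, and multiplying by four gives cells per femur.

EPCR belongs on a second slide showing its intensity, the percentage above a fluorescence-minus-one boundary, and the positive and negative counts. Opposite movements in the two subsets under an unchanged sum would support the title "LPS lowers EPCR on stem cells."

The conventional gate's stability has had little independent confirmation, so he should also overlay Sca-1 and c-Kit between groups. Mice harvested the next morning would show whether EPCR returns. Any claim about functional stem cell numbers would need transplantation.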